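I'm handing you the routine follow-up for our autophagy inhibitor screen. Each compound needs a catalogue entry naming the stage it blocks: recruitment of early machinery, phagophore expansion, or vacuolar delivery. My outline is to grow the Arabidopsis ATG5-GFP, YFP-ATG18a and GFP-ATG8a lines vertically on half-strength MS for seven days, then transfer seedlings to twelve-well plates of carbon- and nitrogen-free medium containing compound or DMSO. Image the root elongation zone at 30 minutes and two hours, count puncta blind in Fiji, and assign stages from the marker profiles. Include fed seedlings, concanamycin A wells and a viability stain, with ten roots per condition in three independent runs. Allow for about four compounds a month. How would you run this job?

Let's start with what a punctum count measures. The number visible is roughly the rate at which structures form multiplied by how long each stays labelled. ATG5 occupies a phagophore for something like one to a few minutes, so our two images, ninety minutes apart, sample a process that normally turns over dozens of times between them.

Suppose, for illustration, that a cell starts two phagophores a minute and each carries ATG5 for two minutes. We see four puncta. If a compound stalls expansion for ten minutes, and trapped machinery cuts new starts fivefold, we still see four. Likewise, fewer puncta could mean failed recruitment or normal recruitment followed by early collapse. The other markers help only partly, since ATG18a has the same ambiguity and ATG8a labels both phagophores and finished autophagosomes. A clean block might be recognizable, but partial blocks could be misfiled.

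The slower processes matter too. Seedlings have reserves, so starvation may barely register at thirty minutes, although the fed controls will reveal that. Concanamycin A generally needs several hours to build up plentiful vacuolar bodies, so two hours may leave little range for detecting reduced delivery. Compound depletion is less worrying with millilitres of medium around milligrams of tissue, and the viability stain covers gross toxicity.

Would even a complete loss of puncta identify the stage? A punctum is visible only when enough molecules cluster to outshine the cytosol. If a compound stalls phagophores while they are tiny, ATG5 and ATG18a could be membrane-bound yet look diffuse, however often we image. We would then file an expansion block under recruitment. We need a measure of membrane association that does not depend on cluster size, which would also help with ambiguous counts.

I would make two changes. First, for compounds that reduce early puncta or give unclear profiles, fractionate identically treated roots without detergent, pellet membranes at 100,000 × g or more, and blot lysate, supernatant and pellet for ATG5, ATG18a and lipidated ATG8, with fraction markers. Early proteins leaving the pellet at steady totals support failed recruitment. Their persistence while lipidated ATG8 falls points to assembly or expansion, although a crude pellet cannot identify the membrane. Second, read the concanamycin wells at about six hours before assigning delivery blocks.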